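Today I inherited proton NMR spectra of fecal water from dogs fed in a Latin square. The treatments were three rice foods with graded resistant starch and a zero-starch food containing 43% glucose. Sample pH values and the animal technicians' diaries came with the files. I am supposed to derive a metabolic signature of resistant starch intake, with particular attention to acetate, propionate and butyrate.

I need stool consistency from those diaries before modeling anything. Glucose at that level can produce diarrhea, probably osmotic, bringing higher pH, depleted fatty acids and different bacteria. A model anchored on the zero-starch food could simply learn to recognize sick dogs. Not every lab sees this, so I will check each feeding period.

If that food caused diarrhea, I will say so and fit only the tolerated diets against assayed resistant starch. The signature may then be faint, as even fourfold differences at low levels can leave total fatty acids similar.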